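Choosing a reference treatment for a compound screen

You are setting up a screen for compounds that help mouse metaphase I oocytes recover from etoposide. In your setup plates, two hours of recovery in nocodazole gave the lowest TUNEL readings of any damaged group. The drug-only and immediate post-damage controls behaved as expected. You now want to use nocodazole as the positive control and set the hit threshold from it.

Your proposed reference recovered from damage without microtubules. That combination disorganises bivalents and can lower TUNEL despite persistent breaks, probably by restricting enzyme access. Both of your controls lack the combination and can miss the effect. A threshold based on it could select compounds that hide damage.

Set no threshold yet. Score cruciform bivalents in the recovered groups, and run comets against vehicle recovery. Reject nocodazole as the reference if disorganisation accompanies persistent tails. Choose a reference with preserved chromosome structure, and accept hits only when comets confirm less damage.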